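It is tempting to read a score below threshold as "doesn't bind". But when bacterial extracts are screened for proteins that capture a signalling nucleotide, selective binders can fall just short, probably because other proteins grab the probe and raise the background. Follow up only the hits, and you never meet them.

It's equally tempting to call a sequenced nucleus damaged because it carries abundant mitochondrial RNA. In tumors with dying regions, that can be the tissue's true condition, and the usual cutoff deletes many malignant cells. Both procedures reject before they investigate, and their errors pile up in one group.

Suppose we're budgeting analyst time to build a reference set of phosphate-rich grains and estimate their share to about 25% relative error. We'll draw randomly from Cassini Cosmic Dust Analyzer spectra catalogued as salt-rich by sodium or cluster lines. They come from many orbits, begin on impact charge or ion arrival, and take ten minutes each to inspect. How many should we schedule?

Any sample-size calculation inherits the catalogue's entrance test, and if that test disfavors one group, more sampling only sharpens a wrong answer. Recording triggered by Na⁺ omits the sodium line. Chloride- and carbonate-rich grains are our strong hits, passing on clusters alone. Phosphate-rich grains are our overlooked binders or discarded nuclei, apparently excluded before inspection. We could spend weeks measuring a share that is probably almost threefold too low.

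We can't rerun these grains as a biochemist reruns a library, so budget in impact-triggered spectra, and count both subtype and parent class there. A 25% relative error needs about sixteen phosphate grains. At a provisional share of 2.5%, itself based on scant events, schedule about 640 impact-triggered spectra, or roughly 110 hours. As only about 36% qualify, check that the catalogue holds some 1,800 entries. If it doesn't, inspect all the impact-triggered ones and accept a wider interval.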